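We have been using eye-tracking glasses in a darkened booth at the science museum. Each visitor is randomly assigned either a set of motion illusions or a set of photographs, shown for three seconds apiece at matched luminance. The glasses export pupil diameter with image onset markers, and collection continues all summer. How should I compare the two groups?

Compare baseline-corrected means across the entire three seconds. Responses can diverge by 350-500 ms, so skipping the first second as light reflex could hide a brief constriction to illusions and make its recovery resemble dilation. For each visitor, also fit diameter = a + b × time at about 400-650 ms, then compare slopes between groups. Negative slopes indicate constriction. Confirm this tentative timing in booth pilots, especially with bright onsets. Before crediting perception, add similar patterns that appear motionless, matched for luminance, colour, contrast and spatial frequency.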